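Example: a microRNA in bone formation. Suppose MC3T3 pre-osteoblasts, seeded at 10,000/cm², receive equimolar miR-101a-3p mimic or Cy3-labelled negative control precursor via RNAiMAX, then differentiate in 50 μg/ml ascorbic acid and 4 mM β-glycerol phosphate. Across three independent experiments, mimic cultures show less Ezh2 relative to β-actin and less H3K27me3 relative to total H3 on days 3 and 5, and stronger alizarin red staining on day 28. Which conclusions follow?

I first wonder whether the two transfections could differ in toxicity, since only the control carries Cy3. Both deliver equal amounts of small RNA with the same reagent, though, and Cy3-labelled controls are generally well tolerated. Ezh2 is normalised to β-actin and H3K27me3 to total H3, so simply having fewer cells would not lower either ratio. To explain the mineral result, the control would have to suffer enough lasting damage to lag four weeks later, although these cultures should reach confluence within days. Meanwhile, a toxic mimic might lower Ezh2 by slowing growth, but would more likely impair matrix production than enhance it. Nothing here suggests damage on that scale.

I also ask whether a transient mimic can affect staining on day 28. It needn't persist that long, because reduced H3K27me3 during early differentiation can advance the osteoblast programme, and mineral accumulates afterwards. Nonspecific calcium phosphate precipitation seems an unlikely explanation too, since 4 mM β-glycerol phosphate is moderate and both groups receive it.

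I conclude that the miR-101a-3p mimic lowers Ezh2 protein and global H3K27me3 early in differentiation and increases later mineralisation in MC3T3 cultures. This fits the known targeting of Ezh2 by miR-101 and the restraint Ezh2 places on osteoblast differentiation. These data alone don't establish that Ezh2 loss causes the extra mineral, which would need rescue with a mimic-resistant Ezh2, or that the endogenous microRNA does the same in bone.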